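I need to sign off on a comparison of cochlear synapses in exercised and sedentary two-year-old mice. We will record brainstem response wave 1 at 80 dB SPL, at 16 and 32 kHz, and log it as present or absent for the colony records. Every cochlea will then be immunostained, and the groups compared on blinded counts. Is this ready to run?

A single strong stimulus gives me pause, since it may hide graded damage, possibly by recruiting tissue beyond the region of interest. In old mice, wave 1 amplitude predicts synapse numbers better at 60 dB SPL than at 80, so the louder tone would be the poorer basis for estimating them.

To mislead us, though, amplitude would have to feed into the comparison. Here it neither supplies the counts nor decides which ears are counted. The loud response may well disguise some loss, and the microscope will find that loss regardless. I'll approve the plan as written, with recording at 80 followed by blinded histology.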